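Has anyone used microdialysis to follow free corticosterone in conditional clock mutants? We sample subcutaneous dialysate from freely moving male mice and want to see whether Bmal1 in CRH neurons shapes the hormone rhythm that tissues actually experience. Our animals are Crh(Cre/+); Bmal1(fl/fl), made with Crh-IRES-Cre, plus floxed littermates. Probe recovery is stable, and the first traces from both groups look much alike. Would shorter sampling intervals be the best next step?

Change the genotype before changing the interval. With just one Crh-IRES-Cre allele, floxed mice can retain BMAL1 in paraventricular CRH neurons, presumably through incomplete recombination, and keep a normal corticosterone rhythm. Faster sampling cannot reveal the effect of a deletion that has not happened.

Mate your current mutants together. One quarter of their pups will be Crh(Cre/Cre); Bmal1(fl/fl), which are the knockouts you want. A Cre-only PCR cannot pick them out, so assay the wild-type Crh allele too. People avoid homozygous knock-ins for fear of side effects, but you can test that directly with Crh(Cre/Cre); Bmal1(+/+) controls. Do not use homozygotes if those controls are abnormal.

This is thinly documented, and not every lab gets the same result. Before implanting more probes, double-label CRH and BMAL1 in floxed mice with one and two copies. BMAL1 should disappear from knockout CRH neurons while remaining in adjacent cells and the suprachiasmatic nucleus.

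Then record in constant darkness, since light can mask the defect, and analyze amplitude and peak time per animal, since averaging hides scattered peaks.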